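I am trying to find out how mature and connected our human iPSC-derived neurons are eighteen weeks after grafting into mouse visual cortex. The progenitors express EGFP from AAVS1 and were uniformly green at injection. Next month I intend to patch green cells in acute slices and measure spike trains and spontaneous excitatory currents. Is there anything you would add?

Add recordings from dim and nongreen cells within the graft. Uniformly green progenitors can lose expression as they become neurons, despite the AAVS1 site, so following fluorescence may understate maturity and connectivity. Put a contrasting dye in the pipette and stain afterward to confirm that each cell is a human neuron. Also count human NeuN-positive cells, chosen blind to EGFP, to learn what fraction are natively bright enough to target. Weight your visible and invisible groups by their abundance. The size of the bias is not established, and this comparison will show whether it matters in your mice.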